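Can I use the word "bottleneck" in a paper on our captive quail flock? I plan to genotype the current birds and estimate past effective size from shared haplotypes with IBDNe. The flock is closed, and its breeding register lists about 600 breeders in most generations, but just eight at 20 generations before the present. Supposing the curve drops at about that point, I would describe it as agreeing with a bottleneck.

Yes. Caution is needed when the curve is your only evidence. In simulated shrinking Plasmodium falciparum populations, segments under 1.5 generations old cause part of a false dip at that date. Removing them helps greatly but requires known ages, and a 4 cM cutoff misses them. Labs' results vary, so check by simulation before applying that to birds or trusting the dip's exact depth.

Your register, however, establishes the crash independently, whatever shapes the curve. Report the bottleneck, cite the breeder counts, and present the curve as consistent with them.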